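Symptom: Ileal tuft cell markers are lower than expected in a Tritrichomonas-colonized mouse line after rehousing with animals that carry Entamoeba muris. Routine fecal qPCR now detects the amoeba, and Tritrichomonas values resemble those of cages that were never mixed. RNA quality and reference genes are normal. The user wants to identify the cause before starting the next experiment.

Suspect a smaller cecal Tritrichomonas population first. Fecal testing catches near-total loss but can miss a partial decline, and tuft transcripts track cecal load. Collect cecal contents and distal ileum from mixed and unmixed cages, measure protist rDNA copies per gram of contents, and graph expression against load for individual mice. A single trend across cages suggests burden, without proving causation. Investigate immune suppression or altered metabolism if expression remains lower at matched loads. Avoid substituting ileal qPCR, which frequently fails, or cecal succinate, which may stay high regardless.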